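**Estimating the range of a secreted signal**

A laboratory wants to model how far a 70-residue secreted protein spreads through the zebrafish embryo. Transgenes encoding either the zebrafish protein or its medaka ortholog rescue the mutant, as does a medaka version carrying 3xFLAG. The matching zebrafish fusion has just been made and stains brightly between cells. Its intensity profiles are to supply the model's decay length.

The only fusion shown to rescue is the medaka one. Interchangeable orthologs can differ in terminal packing, charge and processing, so an identical tag may leave one active and the other dead. A dead fusion can still reach the extracellular space, and its decay length need not match that of the working signal. No level of sequence identity is known to exclude this.

Before fitting anything, score rescue quantitatively in several zebrafish fusion lines against wild type, mutant and untagged complement. Allow for outright failure by building versions with a shorter tag and another insertion site, and by maintaining the medaka line. If several lines secrete intact protein without rescue, replace the construct.

Should no zebrafish fusion work, take profiles from the functional medaka fusion and state that the model rests on a surrogate. Check the compartment by fractionating wild-type embryos and blotting for the untagged protein, with compartment markers and a cell rupture control. Agreement supports the location, although the fitted distance remains that of the surrogate.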